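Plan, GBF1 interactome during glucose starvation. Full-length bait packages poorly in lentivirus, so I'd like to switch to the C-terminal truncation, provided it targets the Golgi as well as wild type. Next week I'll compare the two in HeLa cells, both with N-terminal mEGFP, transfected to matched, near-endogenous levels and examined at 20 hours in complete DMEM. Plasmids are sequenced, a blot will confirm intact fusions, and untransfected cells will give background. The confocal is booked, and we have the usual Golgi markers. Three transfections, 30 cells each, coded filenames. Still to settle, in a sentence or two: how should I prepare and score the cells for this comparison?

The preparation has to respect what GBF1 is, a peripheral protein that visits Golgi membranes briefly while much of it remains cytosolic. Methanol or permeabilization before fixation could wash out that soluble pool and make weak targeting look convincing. Would fixing with formaldehyde first remove that risk? Only if it held the soluble and bound pools equally well through detergent and washes, and nothing in my plan establishes that. If cytosolic protein escaped, a truncation with very little on the Golgi could show a crisp ribbon against an emptied background. A loosely bound pool could also be lost, making a good bait look dispersed. Identical handling need not cancel either error, because the two proteins may be retained differently, and coded scoring cannot recover signal that has washed away. Labs' results with fixation are mixed, so I have to check these particular constructs. Both carry mEGFP, which lets me see them without any processing.

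I'll image the cells live at 37°C with an independent red Golgi marker, capturing the dim cytosol without saturating the Golgi, and score background-subtracted mEGFP inside the marker's mask as a share of the whole cell's, with each transfection as one replicate. Fixing and permeabilizing a dish of each afterwards will show whether processing distorts the picture, but I'll switch baits only if the truncation matches wild type in living cells.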